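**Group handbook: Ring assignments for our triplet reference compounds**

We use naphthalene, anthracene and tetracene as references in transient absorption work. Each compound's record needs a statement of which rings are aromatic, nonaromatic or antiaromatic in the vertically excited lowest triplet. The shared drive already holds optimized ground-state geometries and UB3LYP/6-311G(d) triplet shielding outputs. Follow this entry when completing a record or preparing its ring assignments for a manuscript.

These outputs arise from calculating how the electrons shield a probe point from an applied field, so they depend on the electronic method. For small acene triplets, UB3LYP gives NICS(1)zz values around 10–30 ppm above full π-space CASSCF, enough to make a nonaromatic ring appear antiaromatic. Steps 2 and 5 matter most.

1. Keep the ground-state geometry and orient z perpendicular to the rings. The record concerns vertical excitation and the out-of-plane response.

2. Run state-optimized CASSCF-GIAO in Dalton with the entire valence π space active, to include nondynamic correlation. Naphthalene needs ten electrons in ten orbitals and anthracene fourteen in fourteen, both feasible with 6-311G(d). Do this even if the stored ⟨S²⟩ is near 2, since that does not exclude the bias.

3. Verify the state's symmetry and leading configurations, because CASSCF can put states in the wrong order.

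4. Evaluate NICS(1)zz = −σzz at 1 Å above each center, using only the orbital contribution so that ground-state comparisons are valid. Enter clearly negative rings as aromatic, clearly positive rings as antiaromatic, and those within a few ppm of zero as nonaromatic. Ground-state benzene is about −27 ppm.

5. When CASSCF is too expensive, as is likely for tetracene, run UHF-GIAO with the stored geometry and basis. UHF usually errs opposite to UB3LYP, although the pair gives no guaranteed bounds. Accept matching labels. For modest values straddling zero, enter both and write "probably nonaromatic."

6. Check isotropic NICS(0) and NICS(1), which should also be near zero in a nonaromatic ring. Avoid NICS(0)zz, which can stay strongly positive there.

7. Map isotropic shielding for borderline rings. Strong antiaromaticity produces a deshielded interior, with weakened bond shielding displaced outward.

8. Record the values without a blanket correction. The evidence covers few molecules, the bias may diminish with size, and CASSCF itself lacks dynamic correlation.

9. Mark the assignments as T1 only. In the two smaller acenes, ¹Lb is much more antiaromatic and ¹La is magnetically aromatic.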